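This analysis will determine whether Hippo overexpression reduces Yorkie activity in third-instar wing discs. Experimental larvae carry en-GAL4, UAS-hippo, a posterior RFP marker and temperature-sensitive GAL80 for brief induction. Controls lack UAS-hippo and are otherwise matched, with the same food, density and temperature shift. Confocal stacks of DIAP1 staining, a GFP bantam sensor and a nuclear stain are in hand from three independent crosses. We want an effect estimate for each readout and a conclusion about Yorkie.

These signals arise downstream of a kinase cascade. Hippo activates Warts, which phosphorylates Yorkie and holds it in the cytoplasm, reducing transcription of diap1 and bantam. DIAP1 staining then weakens, while the sensor brightens because less bantam is available to repress GFP.

The same appearance is ambiguous when TOR is hyperactivated, since both products can then decline without a detectable loss of Yorkie activity. Here the only difference between groups is Hippo itself, and neither insulin nor TOR signaling has been targeted. DIAP1 and bantam are therefore suitable readouts, and the existing images will be analyzed in the standard way.

1. We will code the files to conceal genotype and exclude torn, folded or saturated specimens before measuring. Only stacks acquired with matching settings will be compared.
2. We will use RFP to outline the posterior pouch and select a corresponding anterior region. Both regions will cover equivalent positions relative to the dorsoventral boundary, because the signals are patterned.
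3. We will measure planes containing intact epithelial nuclei, leaving out fragmented and extruded cells.
4. For each channel, we will subtract background and divide mean posterior intensity by mean anterior intensity. Each larva will contribute one disc and one log ratio per readout.
5. We will compare log ratios between genotypes in a linear model with cross as a blocking factor. Estimates will be converted back to fold changes with 95% confidence intervals, and every disc will be plotted.

A lower DIAP1 ratio together with a higher sensor ratio, relative to controls, will be reported as reduced Yorkie activity following Hippo overexpression. If either estimate is too imprecise to establish a direction, we will say so. This conclusion requires no additional reporter crosses or chromatin immunoprecipitation.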